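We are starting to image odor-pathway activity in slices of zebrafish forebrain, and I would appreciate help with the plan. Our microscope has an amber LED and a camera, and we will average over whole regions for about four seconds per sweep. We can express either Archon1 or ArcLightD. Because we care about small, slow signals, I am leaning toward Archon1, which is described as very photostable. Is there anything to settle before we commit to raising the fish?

Measure drift in pilot tissue first. Photostability in laser-lit single cells does not predict an LED-lit tissue average, which includes background fluorescence. Weakly excited Archon1 may be dimmer and fade more than ArcLightD, losing several percent within seconds. That expectation rests on limited evidence and may differ in fish.

Record four-second unstimulated sweeps with each sensor at its working illumination. Before filtering, calculate 100 × (F_start − F_end) / F_start, and note resting brightness and absolute loss. Image unlabeled slices through both filter sets to estimate the background's share. Choose using those measurements, and judge response size separately.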